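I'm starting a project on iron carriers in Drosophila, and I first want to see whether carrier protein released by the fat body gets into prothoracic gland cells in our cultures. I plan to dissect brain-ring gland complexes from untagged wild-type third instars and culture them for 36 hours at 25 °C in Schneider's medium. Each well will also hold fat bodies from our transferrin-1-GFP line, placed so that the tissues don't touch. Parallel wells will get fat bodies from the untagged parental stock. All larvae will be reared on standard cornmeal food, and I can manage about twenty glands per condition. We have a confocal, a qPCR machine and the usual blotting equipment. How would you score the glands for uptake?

The glands are untagged, so any GFP in them should originate in the donor tissue, but it has some distance to travel. The fusion first leaves the fat body, by secretion or from dying cells, and either counts as release for this first question. It then spends up to 36 hours in medium containing tissue proteases. If the linker is cut, free GFP could be swallowed by gland cells and look just like transferrin uptake. The parental control would not reveal that.

Donor fragments or hemocytes could also drift across, but I should recognize those as separate cells in a confocal stack. Transfer of enough messenger RNA to make visible protein seems remote, so qPCR would add little.

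Protein arriving at the gland meets a basement membrane, where it could lodge, or it could settle between cells. Whole-gland brightness would count both as uptake, and a blot of the complexes would add everything in the brain. I therefore need optical sections with cell outlines.

Protein that does enter will probably reach acidic endosomes, where GFP dims, and then lysosomes, where it is digested. Fixation and antibody staining should recover the dimmed pool, though not the destroyed one. A far-red secondary also avoids much of the tissue's autofluorescence, and the parental wells define the remaining background.

I would wash, fix and stain with anti-GFP and phalloidin, then measure, blind and at fixed settings, punctate signal inside prothoracic gland cell outlines per unit cytoplasmic volume. Each gland gives one value, with the twenty spread over several wells and compared with parental controls using wells as replicates. My one check would be an anti-GFP blot of the 36-hour medium, to see that the fusion is full length with little free GFP. With that result, I would be fairly confident that excess internal puncta mean the carrier got in, while blank glands would be weaker evidence against entry.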